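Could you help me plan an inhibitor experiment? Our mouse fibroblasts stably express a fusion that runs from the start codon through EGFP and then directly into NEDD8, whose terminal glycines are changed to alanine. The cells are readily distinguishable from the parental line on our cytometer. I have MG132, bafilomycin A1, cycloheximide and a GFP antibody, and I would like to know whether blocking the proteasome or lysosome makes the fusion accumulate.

You can use your construct as it is, with flow cytometry as the readout. NEDD8 fusions become nearly dark in mammalian cells when non-cleavable NEDD8 is joined directly to GFP's N-terminus, and that arrangement needs a spacer. Your NEDD8 is at GFP's C-terminus, where this loss has not been seen, so an ordinary inhibitor experiment is appropriate.

1. Seed reporter cells at equal density so that they are still subconfluent at harvest. Include parental cells for autofluorescence and, if available, cells expressing EGFP alone to reveal general effects on expression.

2. Treat each line with vehicle, MG132, bafilomycin A1 or both drugs. Reasonable starting conditions are 10 µM MG132 and 100 nM bafilomycin A1 for four to six hours. Keep the solvent concentration equal across wells.

3. Harvest all samples in the same way, add a viability dye, and gate on live single cells. Hold the detector settings constant and make sure the brightest cells remain on scale.

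4. Subtract the mean fluorescence of the matching parental sample from each reporter mean. Divide each corrected treatment value by the corrected vehicle value to obtain fold accumulation.

5. Repeat on at least three separate days. Report the fold changes with their uncertainty, treating each day's culture as one replicate.

6. Run a routine GFP blot to confirm that the protein is the intact fusion, near 36 kDa. Check that the drugs worked, for example by probing for ubiquitin conjugates after MG132 and LC3-II after bafilomycin.

7. If a drug raises the signal, perform a cycloheximide chase with and without it to distinguish slower removal from increased synthesis.

A reproducible increase together with slower decay supports a role for the inhibited pathway. If the drugs worked but the signal stays flat, report no detectable accumulation over that interval, bearing in mind that a long-lived protein changes little in a few hours.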